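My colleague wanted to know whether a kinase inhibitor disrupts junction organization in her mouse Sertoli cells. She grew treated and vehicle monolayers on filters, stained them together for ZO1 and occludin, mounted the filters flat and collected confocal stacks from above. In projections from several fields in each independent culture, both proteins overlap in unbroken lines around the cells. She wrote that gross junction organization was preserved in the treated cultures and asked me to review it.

The usual approach is to take normal-looking ZO1 and occludin staining as evidence of an organized network. That fails in testis cross-sections, where the mesh is cut edge-on and both intact and fragmented junctions can appear as overlapping basal dots. Such experiments need confocal surface views of whole-mount tubules.

Her filters, however, were mounted flat and imaged from above. The network already lies in the image plane, so each border can be followed around its cell and gross fragmentation would be visible. A monolayer also has no far tubule wall to fill gaps in a projection. Her vehicle cultures show a connected network, and she sampled several fields in independent cultures.

I would accept the sentence as written. She should go ahead with the ordinary comparison, showing representative projections at matched settings and treating each independent culture as a replicate. Her claim is properly confined to gross organization in culture. A permeability assay would be needed only if she also wished to claim that the junctions seal.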